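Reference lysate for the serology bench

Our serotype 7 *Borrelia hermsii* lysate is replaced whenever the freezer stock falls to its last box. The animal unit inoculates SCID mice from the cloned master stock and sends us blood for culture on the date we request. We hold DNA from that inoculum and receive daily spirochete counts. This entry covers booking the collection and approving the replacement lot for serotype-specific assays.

1. Book the earliest collection that gives enough cells. The bacteria change serotype spontaneously, even in hosts without antibodies, so waiting until day 10 for a larger harvest will probably leave most cultures mixed.
2. Establish the date by typing a pilot series from day 3 onward. The expectation of undetectable switching on that day rests on scant evidence from immunocompetent mice and needs checking in ours.
3. Keep cultures separate and outgrowth short, because switching continues in medium.
4. Run each vmp expression-locus amplicon, digested and undigested, next to the inoculum reference. Once incomplete cutting is ruled out, additional bands suggest variants.
5. Read the chromatograms yourself, because software can call a mixture as the founder. If peaks are ambiguous, sequence cloned amplicons. You need about 60 clones for a 95 percent chance of catching a 5 percent variant.
6. Pool only cultures that meet the assay's purity limit, and verify the protein by immunoblot. If too few pass, book an earlier date or reclone and retype, since pooling cannot remove variants.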